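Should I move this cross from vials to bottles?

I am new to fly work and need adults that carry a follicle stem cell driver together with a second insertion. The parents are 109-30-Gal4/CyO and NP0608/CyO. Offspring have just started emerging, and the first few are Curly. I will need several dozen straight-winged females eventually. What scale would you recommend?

Bottles will just give you more Curly flies. Both insertions are in *sickie* (*sick*), and 109-30-Gal4 fails to complement the lethal allele sick^NP0608. Count the driver as a *sick* mutation whenever you plan a cross. Here, the usual one third of straight-winged adults becomes roughly none.

Occasional escapers have not been ruled out, so finish scoring your vials. Zero among n adults means a frequency below about 3/n at 95% confidence. To see expression, cross each line separately to a UAS reporter. To reduce *sick* function, use driver-controlled RNAi.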